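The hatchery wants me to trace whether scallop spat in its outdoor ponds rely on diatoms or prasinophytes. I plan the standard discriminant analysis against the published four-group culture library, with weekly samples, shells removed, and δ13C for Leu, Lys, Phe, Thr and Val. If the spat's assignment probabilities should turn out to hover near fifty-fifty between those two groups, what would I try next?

Before reaching for more replicates or a fancier algorithm, I should notice that I'm giving the model less than its authors did. If two reference classes occupy the same region on the variables that remain, an unknown from either will look undecided. Repeating those same measurements can't supply the missing direction.

For me, the reference classes are the two algae, and the missing direction is isoleucine. Even spat raised wholly on one could look ambiguous, and I might wrongly tell the hatchery that they eat both equally.

Diatom and prasinophyte cultures overlap without Ile, whereas all four groups can be told apart without Lys, so it matters exactly which acid I leave out. That rests on one library, and my first move costs nothing: cross-validate the cultures on my five acids and on all six, centring afresh for each. If the pair separates only with six, I'll have Ile measured in the spat and classify again on the full panel. I'll keep spare tissue for that, and until then report the two algae as one source.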